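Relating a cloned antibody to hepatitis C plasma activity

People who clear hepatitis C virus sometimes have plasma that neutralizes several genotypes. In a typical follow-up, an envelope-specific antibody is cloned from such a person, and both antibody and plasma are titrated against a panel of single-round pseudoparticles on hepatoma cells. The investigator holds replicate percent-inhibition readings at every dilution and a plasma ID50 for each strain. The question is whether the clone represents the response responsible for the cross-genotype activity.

Examine the tops of the curves before counting neutralized strains. Some antibodies leave part of a particle population infectious even at saturation. A curve that flattens at 40% never yields an IC50, however much antibody is added. Counting only strains with an IC50 can therefore make a broadly reactive clone look narrow and suggest that other specificities must explain the plasma.

1. Fit y = T/[1 + (m/c)^h], where y is percent inhibition, c is concentration, m is the midpoint and h is the slope. Let the plateau T vary. Retain IC50 if responding curves approach complete inhibition. If several flatten near or below 50%, use IC20 for every strain.

2. Compute IC20 = m × [20/(T − 20)]^(1/h). This marks an absolute 20% reduction in infection, so do not rescale curves to their own maxima. A strain is sensitive when T exceeds 20 and replicates reach 20% dose-dependently by the top concentration.

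3. Establish background on the same panel at the same concentrations. An irrelevant antibody should produce no IC20 values, and weak neutralizers should not turn broad. If noise crosses the threshold, move the threshold above that scatter. Agreement with plasma must never guide this choice.

4. Compare sensitive strains with those passing a preset plasma cutoff. Calculate Spearman's correlation between IC20 and ID50, giving resistant strains a shared least potent rank. Overlap and a strong negative coefficient support a common specificity, even with poor IC50 coverage.

5. Present maximum inhibition per strain and breadth at IC20, IC50 and IC80.

6. Verify with established mapping pseudoparticles that epitope mutants resistant to the clone also lose plasma sensitivity.

A clone that stops below 50% cannot alone supply the plasma ID50. Stronger lineage relatives are a plausible source, but remain hypothetical until isolated. IC20 breadth does not demonstrate protection. The approach has only limited support, drawn from HIV-1, so steps 3 and 6 are essential checks in hepatitis C work.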